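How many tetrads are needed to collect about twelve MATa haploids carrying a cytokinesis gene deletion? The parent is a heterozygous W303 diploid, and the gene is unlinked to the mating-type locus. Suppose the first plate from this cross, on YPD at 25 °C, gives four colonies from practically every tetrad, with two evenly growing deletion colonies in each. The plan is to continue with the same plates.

Each tetrad from a heterozygote contains two mutant spores, and on average half of those are MATa. Thus n tetrads yield about n × s useful colonies, where s is the fraction of mutant spores that grow.

Medium becomes a concern when s collapses, as it can for W303 hof1Δ spores on YPD, although most grow on synthetic medium. Here YPD already gives the full share of uniform mutants, so s is about 1 and n = 12/s is about twelve. Stay with YPD at 25 °C and dissect twelve tetrads, plus a few spares.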